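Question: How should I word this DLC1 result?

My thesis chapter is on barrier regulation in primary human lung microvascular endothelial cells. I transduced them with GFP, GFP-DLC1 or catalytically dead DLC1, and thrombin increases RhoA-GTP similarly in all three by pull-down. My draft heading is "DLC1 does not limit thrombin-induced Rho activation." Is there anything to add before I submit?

Best answer: That heading could announce a false negative. DLC1 can shut down Rho activation at the basal membrane while whole-cell RhoA-GTP rises normally.

Add dT-2xrGBD, which relocates to endogenous active Rho, to all three groups. Film their undersides by total internal reflection fluorescence every 10 seconds, covering 3 minutes before thrombin and 12 after. Normalize each cell's background-corrected intensity to its own baseline, and compare at 2 minutes over at least three independent experiments. If only wild-type DLC1 prevents the rise, your heading should report local inhibition.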